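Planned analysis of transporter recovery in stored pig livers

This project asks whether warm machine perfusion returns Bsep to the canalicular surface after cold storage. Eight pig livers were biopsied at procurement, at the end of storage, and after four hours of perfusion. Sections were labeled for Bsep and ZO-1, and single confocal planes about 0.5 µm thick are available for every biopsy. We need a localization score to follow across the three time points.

Scoring will be anchored on the tight junctions and will ignore the middle of each canaliculus. A thin plane may pass through microvilli or fluid there, so central brightness is an ambiguous guide to membrane Bsep. Scores built on it, including the fraction inside the canaliculus, risk hiding a modest recovery.

1. We will take 8 µm transverse profiles and accept them on ZO-1 only. Two resolved, well-separated peaks must agree in height within 15%, since imbalance suggests tilt.
2. Membrane signal will be the Bsep sum in two 0.5 µm windows, one centered on each peak.
3. Cytoplasmic signal will be the sum, on both sides, of the next 0.5 µm outward and a 1 µm window deeper in the cell.
4. The score will be membrane divided by cytoplasmic signal. Return to the surface should raise it. Time points will be compared within each liver.

This score was developed in rats, and its optical rationale remains a hypothesis. We will therefore set spacing limits from pig canaliculi, locate the cytoplasmic plateau with longer profiles, and confirm that known retrieval reduces the score.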